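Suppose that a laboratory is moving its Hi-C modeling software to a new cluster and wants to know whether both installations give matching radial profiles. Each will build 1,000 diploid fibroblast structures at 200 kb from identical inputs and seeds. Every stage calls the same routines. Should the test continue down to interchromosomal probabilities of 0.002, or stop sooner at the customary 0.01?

Stopping sooner imposes a minimum that shuts out all the weakest observations. That misleads when the answer depends on information that only they carry. It does so in studies of real nuclear positions, where numerous rare contacts together place the chromosomes, and where models of this size need a cutoff near 0.002.

This laboratory, however, is asking whether two installations perform the same calculation. At 0.01, both receive the same contacts and lack the same contacts. Their radial profiles may well be biologically wrong, but working installations will be wrong in the same way. The additional stages would also exercise no new routines.

Choose the shorter test at 0.01. Run it on both machines and compare the profiles, allowing for ordinary numerical variation.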